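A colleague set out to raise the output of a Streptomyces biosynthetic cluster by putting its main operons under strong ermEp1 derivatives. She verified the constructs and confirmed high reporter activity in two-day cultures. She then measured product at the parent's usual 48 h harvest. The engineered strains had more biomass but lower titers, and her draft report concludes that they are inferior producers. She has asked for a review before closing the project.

The conclusion is premature. High activity on day two does not show when expression began or how long it lasts. Such replacements can postpone production by around half a day and extend it for days, although the evidence is limited.

She should follow product and dry biomass in all strains, including the parent, in triplicate every 12 h for at least 96 h, sampling more often between 12 and 30 h. Once every curve has leveled off, she should compare each strain's maximum. If titers remain low, she should test operon balance by pairing strong and native-strength promoters.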